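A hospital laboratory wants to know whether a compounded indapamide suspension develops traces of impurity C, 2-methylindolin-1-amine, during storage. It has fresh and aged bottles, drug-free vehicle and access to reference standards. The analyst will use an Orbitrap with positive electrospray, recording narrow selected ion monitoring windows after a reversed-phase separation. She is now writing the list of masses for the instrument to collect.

**Question 1. Which masses belong on her list, and why?**

She needs m/z 147.0917 as the provisional main ion and 149.1073 as support. The usual calculation gives [M+H]⁺ at 149.1073, but this easily oxidised amine can be detected largely as [M+H−2H]⁺, which is 2.01565 Da lighter. A narrow isolation window around the usual mass would discard that signal, and no reprocessing could recover it. She should acquire both and plot each separately, starting at ±0.003 Da and adjusting for her mass accuracy.

**Question 2. How does she confirm the choice and identify a peak?**

The preference comes from one compound on one Q-TOF, so she first records a fresh standard in full scan with minimal collision energy. She then spikes the vehicle and adopts whichever ion gives the best repeatable signal-to-noise ratio, without requiring the weaker one near the detection limit. Because oxidation can vary, she checks the response and ion ratio at several concentrations, in solvent and vehicle, and throughout the sequence.

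Identity depends on retention time. Protonated 2-methylindol-1-amine, the oxidation product, has exactly the same formula as the 147.0917 ion, so even the highest Orbitrap resolution cannot distinguish them. She should inject both compounds if possible. Matching, coeluting peaks in the two traces suggest oxidation after the column, while a peak elsewhere suggests another compound in the sample.

**Question 3. Would finding no amine show that the drug had resisted hydrolysis?**

It would not, because released amine may have oxidised further. She should make additional injections to look for products such as [M+H−4H]⁺ at 145.0760 and, in negative mode, the other cleavage product, 4-chloro-3-sulfamoylbenzoic acid, at 233.9633. She then compares the products with the loss of indapamide. The drug itself is measured as ordinary [M+H]⁺, since its amino group is acylated.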